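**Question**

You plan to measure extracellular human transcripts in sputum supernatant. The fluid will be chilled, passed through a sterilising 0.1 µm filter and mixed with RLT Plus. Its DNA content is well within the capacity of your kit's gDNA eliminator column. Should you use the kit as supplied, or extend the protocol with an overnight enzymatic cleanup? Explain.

**Model answer**

Use of the column assumes that the unwanted material is exposed. Barriers can defeat even a plentiful reagent: a chemical aimed at a transporter's inner face modifies little until detergent opens the cell membrane. Likewise, bacteria in sputum pellets probably survive lysis and shelter their DNA from removal. Those pellets need five minutes of vortexing with 0.5–1.0 mm ceramic beads before the column.

Sheltering requires intact bacteria, however, and the filter removes them. DNA in the filtrate is accessible in lysis buffer, and the column has room for it. Prolonged digestion would only endanger the RNA. Use the kit as supplied, passing the mixture through the eliminator and purifying RNA from the flow-through.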